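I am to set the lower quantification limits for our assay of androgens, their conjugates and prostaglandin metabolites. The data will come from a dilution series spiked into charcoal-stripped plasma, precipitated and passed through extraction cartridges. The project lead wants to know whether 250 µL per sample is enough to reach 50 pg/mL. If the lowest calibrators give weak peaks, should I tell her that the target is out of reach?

I can't answer her until the extraction is right, because material lost there weakens the very peaks that set the limits. Internal standards correct the calculated concentration, but they don't restore signal.

In spiked, stripped plasma prepared this way, a short proteinase K digestion increases recovery over precipitation alone. Trying to release more analyte with phosphoric acid decreases it. Either conventional route could leave me quoting needlessly high limits.

Each 250 µL calibrator will therefore get internal standards, no acid, 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. After 15 minutes at 37 °C and 2000 rpm, I'll precipitate with 125 µL of 0.1 M zinc sulfate and 250 µL cold methanol, then shake and spin cold. Mixing 375 µL supernatant with 225 µL water brings methanol to about 25%, so the polar analytes hold on HLB sorbent.

I'll run replicate calibrators this way, take the lowest level meeting our precision and accuracy criteria, and approve 250 µL for every analyte that passes at 50 pg/mL.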